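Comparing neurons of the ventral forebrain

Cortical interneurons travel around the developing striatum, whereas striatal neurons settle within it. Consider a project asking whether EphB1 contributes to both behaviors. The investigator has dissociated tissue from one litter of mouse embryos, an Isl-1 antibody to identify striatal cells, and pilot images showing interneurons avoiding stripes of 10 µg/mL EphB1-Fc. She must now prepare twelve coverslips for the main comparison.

Coat stripes at 50 µg/mL EphB1-Fc with 80 µg/mL clustering antibody, alongside 10 µg/mL with 30 µg/mL, and include matched Fc controls for both. Arrest can demand more protein than avoidance, so the pilot dose may leave responsive striatal neurons evenly spread, whereas the fivefold dose should reveal their accumulation. Compare on-stripe and off-stripe densities within each cell type before calling either unresponsive. The true threshold is unknown, so repeat the pairing for new protein lots, and confirm by time-lapse imaging that accumulated cells have stopped.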